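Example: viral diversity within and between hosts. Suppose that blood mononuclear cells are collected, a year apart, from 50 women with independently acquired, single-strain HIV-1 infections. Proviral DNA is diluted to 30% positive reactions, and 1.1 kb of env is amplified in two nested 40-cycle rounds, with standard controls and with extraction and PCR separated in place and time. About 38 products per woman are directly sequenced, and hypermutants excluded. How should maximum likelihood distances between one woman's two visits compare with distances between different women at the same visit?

Each woman's proviruses descend from one infecting strain, whereas viruses from different women are separated by many transmissions and years of evolution. Env diverges within an untreated host by roughly 0.5 to 1% a year. The question is whether any handling step could close the much larger gap between hosts.

The polymerase introduces errors over 80 cycles, and it can recombine templates that share a tube. At 30% positive reactions, however, Poisson statistics imply that about 84% of positives began with one molecule. Direct sequencing reads the consensus of the product, so only very early errors appear, usually as mixed peaks. The remaining reactions contain templates from the same woman, so mixtures or chimeras cannot create distances of the size seen between hosts. Residual error should be roughly 0.1% or less, about a hundredfold too small to matter.

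Nested amplification also makes any stray amplicon in a reagent or on a surface a potential template. Carryover could make different women look alike, or one woman's visits look unrelated. It would have to affect a large share of the sequences to overturn the comparison, which is unlikely with separated work and clean controls. Isolated cases would stand out on a joint tree.

Finally, blood cell DNA includes archived proviruses, so some second-visit sequences will represent older virus. This reduces apparent change over the year and, if anything, widens the contrast. Excluding hypermutants removes the main source of misleadingly long branches.

Distances between one woman's visits should therefore be much smaller than distances between women. Rough expectations are 1 to 5% within a woman, depending on infection duration and treatment, against 10 to 15% between women with the same subtype and 20% or more across subtypes. Each woman's sequences should form their own cluster, often with the two visits intermingled.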